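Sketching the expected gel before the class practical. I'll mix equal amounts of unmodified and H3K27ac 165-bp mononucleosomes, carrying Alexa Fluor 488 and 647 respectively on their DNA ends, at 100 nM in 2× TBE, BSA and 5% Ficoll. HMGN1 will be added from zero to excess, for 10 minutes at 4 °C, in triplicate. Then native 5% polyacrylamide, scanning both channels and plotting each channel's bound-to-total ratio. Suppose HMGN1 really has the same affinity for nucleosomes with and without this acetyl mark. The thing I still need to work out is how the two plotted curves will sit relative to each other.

The two curves should lie on top of each other within replicate scatter, rising together from zero, reaching half-bound at the same HMGN1 concentration and levelling off at the same plateau.

Both kinds of nucleosome share one tube and therefore the same free HMGN1 concentration. Equal affinity then means equal fractional occupancy at every point, even when binding depletes the free protein.

Could the different dyes create an apparent preference? Alexa 488 and 647 differ in brightness and detection efficiency, but each bound signal is divided by the total in its own channel, so those factors cancel. To separate the curves, a dye would have to alter binding appreciably or change brightness when HMGN1 binds. Neither is likely here, because HMGN1 anchors on the histone acidic patch and nearby nucleosomal DNA, while the dyes are small tags at the ends of the linkers.

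For the sketch, I'll draw the free bands fading and the slower complexes appearing in the same lanes in both colours, with two superimposed curves underneath.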